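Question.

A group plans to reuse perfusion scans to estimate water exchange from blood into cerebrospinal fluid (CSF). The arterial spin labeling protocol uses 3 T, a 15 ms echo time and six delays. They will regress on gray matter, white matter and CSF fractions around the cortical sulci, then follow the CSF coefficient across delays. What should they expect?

Model answer. The interpretation assumes that a fitted term contains only what it is named after. Yet free terms take up whatever a model omits. When pollutant uptake by plastic is fitted without its initial burst, for example, the rate constant swells to compensate.

Here the omission is arteries, which run through CSF spaces. Expect an early peak and rapid decay, whereas true CSF signal rises slowly. Exchange would appear too fast.

The coefficient cannot measure exchange, even after arterial subtraction or masking. That requires new scans with echo times around 1.3–1.8 s. The group should still retain CSF as a nuisance term when estimating perfusion, because dropping it inflates cortex by roughly 10% and choroid plexus by roughly 30%.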